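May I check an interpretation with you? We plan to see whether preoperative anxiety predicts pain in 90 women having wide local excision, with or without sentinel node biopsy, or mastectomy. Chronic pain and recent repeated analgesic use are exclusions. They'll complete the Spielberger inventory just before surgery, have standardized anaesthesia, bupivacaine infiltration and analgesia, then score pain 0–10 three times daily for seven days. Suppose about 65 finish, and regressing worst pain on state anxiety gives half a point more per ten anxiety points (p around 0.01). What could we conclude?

The first alternative I would consider is the operation itself. Women facing mastectomy or axillary surgery may be more anxious and also have more pain, which standardized anaesthesia would not remove. As a rough calculation, suppose anxiety has a standard deviation of 12 points and a third have more extensive surgery. If they score five points higher on anxiety and 1.5 higher on pain, that contributes only about 0.1 pain points per ten anxiety points. Producing your whole slope would take something like a ten-point anxiety gap and a three-point pain gap. Some inflation is plausible, but a complete explanation is unlikely, and adding procedure to the model will show how much.

Losing 25 of 90 women could also matter, but creating the slope would require dropout to depend on both variables, for example by preferentially losing anxious women with little pain. Ordinary failure to return diaries mostly costs precision, and losing anxious women in severe pain would tend to weaken the association. You can compare baseline anxiety and procedure between those who finish and those who do not.

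Finally, both measures are self-reported, so a general tendency to report distress could contribute. That limits claims about mechanism, but it does not undermine prediction, since reported pain is your outcome and anxiety is measured first.

You could conclude that higher preoperative state anxiety predicts modestly greater worst pain during the first week in women like these. Your figures imply a 95% confidence interval of roughly 0.1–0.9 points per ten anxiety points, with about 10% of the variance explained. Women twenty anxiety points apart would differ by about one pain point on average. Report the procedure-adjusted slope alongside it. The result would not establish that treating anxiety reduces pain, or allow accurate prediction for an individual.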